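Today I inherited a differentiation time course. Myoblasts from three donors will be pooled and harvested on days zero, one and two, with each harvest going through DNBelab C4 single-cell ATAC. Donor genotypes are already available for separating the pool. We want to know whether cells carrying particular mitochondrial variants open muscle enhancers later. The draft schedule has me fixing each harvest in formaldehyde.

The mitochondrial share of a C4 library depends heavily on the fixative. Formaldehyde can hold it below one fifth, perhaps because crosslinked templates amplify poorly in droplets, whereas methanol can deliver half or more. Pooling donors will not change that chemistry.

Every harvest should therefore get 10 minutes on ice in 1 mL of prechilled absolute methanol, followed by a cold PBS wash and NP-40 permeabilization. I cannot assume myoblasts behave like other cells, so I will measure mitochondrial fraction and transcription start site enrichment on spares before day zero.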